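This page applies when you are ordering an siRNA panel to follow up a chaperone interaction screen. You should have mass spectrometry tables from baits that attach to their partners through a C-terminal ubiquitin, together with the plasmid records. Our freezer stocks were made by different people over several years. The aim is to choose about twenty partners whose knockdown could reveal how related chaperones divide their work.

1. Sequence each bait's ubiquitin before ranking hits. Retaining lysine 48 can empty one chaperone's list while sparing its paralog's, probably by promoting proteasomal degradation.
2. Remake every wild-type fusion as K48R and repeat its screen, even if it worked. Otherwise, construct effects can pass for a division of labor.
3. Confirm that known partners appear, because support for this rule is limited to a pair of baits in one cell line.
4. Order siRNAs only against reproducible K48R hits, since absence from an old list cannot establish specificity.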